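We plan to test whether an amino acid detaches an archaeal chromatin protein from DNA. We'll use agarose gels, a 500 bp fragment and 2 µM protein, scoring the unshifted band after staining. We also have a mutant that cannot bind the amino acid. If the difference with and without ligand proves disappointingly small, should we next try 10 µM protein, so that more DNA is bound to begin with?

You would be trying to enlarge a signal that has more than one possible source. Totals like that can grow while the component of interest stays flat or falls. For example, a drug can increase HIV structural protein in culture fluid even as particle release collapses, probably because the assay also detects unassembled protein.

Your total is the DNA absent from the unshifted band, which includes both soluble complex and any precipitate. Extra protein could mostly add precipitate, giving you a more impressive ligand response that overstates detachment.

With promoter-binding factors, a ligand can restore free DNA by preventing nonspecific precipitation, with little change in affinity. Your mutant wouldn't expose this, as both effects need the ligand to bind. Whether your protein behaves this way needs checking.

Try a solubility test next. Compare protein alone and protein with DNA, each with and without ligand, measuring supernatant signal before and after spinning. Clear-looking tubes can still contain aggregates. If much is lost, lower the protein concentration or adjust the salt. Track soluble complex separately from well material, then compare Kd in cleared solution with no ligand, saturating ligand and a nonbinding analogue.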